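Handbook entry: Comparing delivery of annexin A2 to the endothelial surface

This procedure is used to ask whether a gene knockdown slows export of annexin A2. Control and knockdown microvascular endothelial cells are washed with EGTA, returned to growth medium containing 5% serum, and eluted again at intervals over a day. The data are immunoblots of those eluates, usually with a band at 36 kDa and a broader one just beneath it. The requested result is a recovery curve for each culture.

A curve drawn hastily from the 36 kDa band would understate delivery and could mistake faster cleavage for slower export. The lower band can contain two clipped forms, one made by a chymotrypsin-like activity that probably comes from serum, and one by plasmin. Inhibiting just one enzyme leaves the curve distorted by the other.

1. Strip with 10 mM EGTA in calcium- and magnesium-free Hank's solution (20 minutes, 4°C), so that later signal represents newly displayed protein.
2. Start recovery in growth medium already containing both 30 µM chymostatin and 0.66 µM α2-antiplasmin. This is the essential step, because cleavage cannot be undone at harvest. Use fresh chymostatin, which is short-lived in solution, and stay within the 24 hours that cells reportedly tolerate.
3. Include wells with neither inhibitor and with each singly, to expose each enzyme's contribution. Assess unstripped wells separately, since they can understate plasmin's role.
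4. At each time point, keep the medium and elute with EGTA. Use a C-terminal antibody, which sees the fragments too, and resolve 30–36 kDa clearly. Load lysate of stripped cells to locate the intact form.
5. Quantify only when signal below 36 kDa is very faint. A fragment that has become sharper or changed position suggests incomplete protection.
6. Screen serum and supplement with a chromogenic chymotrypsin substrate, because even slight activity can matter over hours.
7. Centrifuge the medium at 2,000×g for 5 minutes to remove debris, then at 17,000×g for 30 minutes, and blot the membrane pellet. Plasmin inhibitors, including this mixture, can raise release of annexin A2. Report released protein beside each surface curve so that shedding is not read as poor export.

The procedure is based on qualitative blots of one endothelial line, and the chymotrypsin-like enzyme remains unknown. Revalidate with step 3 for each new cell type, serum lot or serum-free medium. Plasmin may dominate in monocytes, for example.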